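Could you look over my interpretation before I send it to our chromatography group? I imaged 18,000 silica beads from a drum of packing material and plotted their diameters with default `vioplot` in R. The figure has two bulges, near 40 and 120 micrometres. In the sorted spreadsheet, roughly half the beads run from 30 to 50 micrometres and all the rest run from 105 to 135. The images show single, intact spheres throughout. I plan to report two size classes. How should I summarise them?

Go ahead and report two size classes. A default violin becomes misleading when its smoothing blends nearby groups into one bulge and someone takes that as proof of one mode. This can happen with centres about 2.5 within-group standard deviations apart, even in very large samples.

Your spreadsheet shows an empty interval of 55 micrometres, wider than either class, with thousands of beads on each side. That gap exists in the measurements themselves, and the plot has kept the groups apart. A formal test of modality or a comparison of smoothing methods would not change your answer, so an ordinary summary is enough.

1. Split the beads at a convenient diameter within the gap, such as 80 micrometres. Every cutoff in that interval gives the same assignments.
2. Count each class and divide by 18,000. Label these as fractions by number, since the larger beads will account for a much greater share of the volume.
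3. For each class, give the median diameter, the interquartile range, and the smallest and largest values. Avoid presenting the overall mean as a typical diameter, because it falls where you have no beads.
4. Keep your figure. State the sample size and the use of default `vioplot` in the caption. If the outline has a neck joining the bulges, explain that it comes from the drawing method and that no diameters were observed there.
5. Describe how you sampled the drum, and mention that the images show individual spheres. Your colleagues will want to know that the larger objects are not clumps.

Your main sentence can be: "The sampled beads formed two non-overlapping size classes, 30 to 50 and 105 to 135 micrometres in diameter, in roughly equal numbers."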